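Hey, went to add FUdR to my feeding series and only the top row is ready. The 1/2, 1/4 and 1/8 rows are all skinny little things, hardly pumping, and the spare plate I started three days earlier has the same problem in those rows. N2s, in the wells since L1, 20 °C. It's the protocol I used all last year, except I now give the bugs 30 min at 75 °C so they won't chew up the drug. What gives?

The heat step is almost certainly starving them. Heat-killed E. coli is much poorer food for larvae than live, probably because heating destroys nutrients they need. Even halving a ration that supports normal growth can send them into dauer, while live food can be diluted much further, which is why the series worked last year. Your top row gets enough to compensate. Since the older plate is stuck in the same rows, they've probably arrested, and waiting won't fix it. Heating can also clump or lyse cells, so if you set the concentration beforehand, you may be delivering less edible food than you think. Look for clumps and recheck the OD after heating.

To confirm, use the spare plate. Give a few stalled wells live bacteria at their usual concentration, bring a few up to the top-row dose of heated food, and leave some alone. Growth within a day or two in both fed groups means more heated food will do, while rescue by live food alone points to food quality. Skinny and barely pumping fits dauers, which you can identify by survival in 1% SDS for 30 minutes.

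Don't add FUdR to the stalled rows, since it disrupts larval development. I'd restart, because even rescued worms will have a starvation history. Grow everyone together on plenty of food, either live or your top-row heated dose, until they just reach adulthood. Then wash three times, distribute into the dilutions and add FUdR. That keeps the rows stage-matched and the killed food where you need it. If you rear on live bacteria, streak a well on LB to check for carryover. Pilot 2x, 1x, 1/2, 1/4 and 1/8 first, as the adult response will probably shift too.

If you need restriction from L1, run that pilot on L1s and keep only rations at which nearly all mature. The threshold may vary, so keep heating and worm density fixed and retest each food batch. Alternatively, use last year's live series until L4 and then switch, or try paraformaldehyde-treated bacteria (about 0.5% for one to two hours, washed thoroughly and plated to confirm killing). They generally support growth better than heated ones, though you'll still need to retitrate.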